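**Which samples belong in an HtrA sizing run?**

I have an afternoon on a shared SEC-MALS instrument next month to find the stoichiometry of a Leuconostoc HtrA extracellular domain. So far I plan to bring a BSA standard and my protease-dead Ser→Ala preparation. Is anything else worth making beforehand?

Make the unmutated domain, and let it decide the stoichiometry. Disabling the serine can create oligomers that the active enzyme doesn't form, and MALS would faithfully weigh those. Even peptide-free mutant leaves that possibility open. Purification without inactivation is feasible for at least some Gram-positive HtrAs, so keep the construct otherwise identical, verify that it is unclipped and cuts casein, and inject both at the same concentration without substrate. A monomer would be a credible result, despite the family's reputation for trimers. How often the mutation matters is unknown, but two injections will test your case.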